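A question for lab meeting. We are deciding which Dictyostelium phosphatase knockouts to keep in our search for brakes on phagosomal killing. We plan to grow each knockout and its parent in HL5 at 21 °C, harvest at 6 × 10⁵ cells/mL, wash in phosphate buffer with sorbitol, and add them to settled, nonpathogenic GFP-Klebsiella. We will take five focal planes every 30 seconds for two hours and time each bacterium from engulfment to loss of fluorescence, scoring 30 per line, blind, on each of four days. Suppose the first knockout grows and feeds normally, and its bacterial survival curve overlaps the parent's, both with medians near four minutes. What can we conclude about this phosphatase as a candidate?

The knockout grows and feeds normally, and its bacteria lose fluorescence on the same schedule as the parent's, with a median near four minutes. The easy reading is that this phosphatase does not restrain killing and can be dropped.

Before accepting it, remember which direction we are looking in. Removing a brake should make killing faster. If we discarded this line and it later proved to lack a real brake, what would have hidden it?

Poor sampling is an unlikely explanation. We have 120 bacteria per line, scored blind over four days, which should reveal a large shift. Timing from engulfment separates killing from uptake, and five focal planes limit false losses through defocusing. Thirty-second frames give eight intervals before the median, enough to see a halving. Normal growth and feeding also argue against general sickness masking an advantage.

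The more serious issue is the four minutes itself. After engulfment, the phagosome must acquire proton pumps and antibacterial contents, and the bacterium must be damaged enough for its GFP to go dark. Those steps plausibly take a few minutes however little restraint is applied. With well-fed amoebae and an easily killed bacterium, the parent may already be working close to that limit. Releasing a brake would then change almost nothing, and scoring more bacteria would not help.

We have not established that such a limit applies, but nothing here shows that this assay can register faster killing. It has nearly two hours of room to reveal a slower mutant and perhaps only a minute or two to reveal a faster one. The overlap is therefore much better evidence that the phosphatase is dispensable for rapid killing than that it never restrains it.

I would keep this knockout as unresolved and repeat the comparison with a more resistant GFP-labelled Klebsiella strain, first confirming that the parent needs roughly fifteen minutes or more to kill it. I am fairly sure the present result cannot justify rejection, although it gives no positive evidence that this phosphatase is a brake.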